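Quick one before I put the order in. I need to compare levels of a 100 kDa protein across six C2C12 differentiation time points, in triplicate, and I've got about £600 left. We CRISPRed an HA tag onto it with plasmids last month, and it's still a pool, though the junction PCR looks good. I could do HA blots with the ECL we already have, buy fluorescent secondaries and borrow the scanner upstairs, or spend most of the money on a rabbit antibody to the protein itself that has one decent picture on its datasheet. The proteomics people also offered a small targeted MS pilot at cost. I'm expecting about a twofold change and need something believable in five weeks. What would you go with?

I'd buy the fluorescent secondaries and blot for HA. The wide linear range suits a twofold change, and a secondary, total protein stain and low-fluorescence membrane should leave you some money spare.

Run three independent differentiations, with each complete time course on one 7.5 or 8% gel alongside a common reference lysate. In week one, check linearity with 5 to 40 µg of lysate and confirm that the band is absent from parental cells. Normalise to total protein, since actin, tubulin and GAPDH can shift during myogenesis, and check differentiation with myogenin or myosin heavy chain.

If your plasmid map shows HA on Cas9 too, check that first blot at 160 to 170 kDa. Cas9 has probably gone by now, but if it persists, a fragment might run near your protein. In that case, confirm that your band is absent from no-donor cells expressing the same Cas9.

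The pool is the main risk, because junction PCR doesn't tell you how many cells are tagged, and that fraction can drift. Freeze stocks now, start replicates at matched passage and keep maintenance cultures below about 70% confluence. HA staining, if bright enough, will show whether tagged cells differentiate normally. I wouldn't clone, as it eats your time and C2C12 clones differentiate unevenly.

If the remainder covers it, use the MS pilot on parental cells at the two most informative time points, which would confirm the change independently of the tag and pool. Book it now, and make it your main method if HA is undetectable. ECL with a digital imager is fine if the band is too faint for fluorescence. I'd skip the rabbit antibody, which stakes your budget on one picture.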